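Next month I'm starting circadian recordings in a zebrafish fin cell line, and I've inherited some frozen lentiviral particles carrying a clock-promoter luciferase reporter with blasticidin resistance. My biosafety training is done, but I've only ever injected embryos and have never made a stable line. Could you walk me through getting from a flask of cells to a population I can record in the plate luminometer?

I'd transduce, select with blasticidin and record from the surviving pool, allowing three to four weeks. Check that the particles are VSV-G pseudotyped, which works on fish cells, and that the promoter suits zebrafish.

First run a kill curve on untransduced cells, trying 2 to 20 µg/mL blasticidin. Choose the lowest dose that kills everything in 7 to 10 days.

Meanwhile, seed a 12-well plate to reach 50% confluence at your usual 25 to 28 °C. Under your approved containment, thaw the virus on ice and try 5, 20 and 100 µL per well with 4 to 8 µg/mL polybrene, keeping one well virus-free. Spinning at 800 g for an hour in sealed carriers often helps. Change the medium next morning and start selection on day three, refreshing every three days until the control is dead. Expand the survivors and freeze early vials.

If few survive, try plates at 30 and 37 °C for the overnight infection only, since these mammalian vectors can work poorly in cool cultures. Zebrafish cells may not benefit or tolerate the heat, so include warmed virus-free wells and check that they resume dividing.

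For recording, seed about 30,000 cells per well in a white 96-well plate and grow to confluence. These cells respond directly to light, so entrain with three days of 12 hours light and 12 dark. Add 0.5 mM D-luciferin in phenol red-free L-15, seal, and read every 30 to 60 minutes at constant temperature.

Check a few wells against parental cells before committing to a long run. Only pick clones if the pool is too dim.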